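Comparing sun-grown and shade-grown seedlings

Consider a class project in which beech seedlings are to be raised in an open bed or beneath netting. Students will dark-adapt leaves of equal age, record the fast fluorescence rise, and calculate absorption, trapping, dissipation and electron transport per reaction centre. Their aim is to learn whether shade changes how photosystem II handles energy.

The standard calculation ignores connectivity, the sharing of excitation among photosystem II units. In the orchid Phalaenopsis 'Edessa', low growth light raises estimated connectivity, and flux differences between light levels can lose significance or reverse after correction. Whether beech outdoors behaves similarly is an open question, but checking requires no further measurements.

Read F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and Fm at the maximum. The observed early rise is W = (F100 − F50)/(FJ − F50), whereas unconnected units would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). With VJ = (FJ − F50)/(Fm − F50), the curvature constant is C = (WE − W)/[VJ × W × (1 − WE)].

Scale every trace's fluxes per reaction centre by its own 1 + C and repeat the statistical tests. The scaled values have not been shown to be more accurate, since curvature may also reflect leaf optics.

Where 1 + C is similar between beds and the tests agree, retain the standard comparison. Otherwise, give both analyses, build the interpretation on their shared conclusions, and mark the remainder as dependent on the connectivity model.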